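A cell biologist would naturally assume that a "transfer-deficient" ATG2A protein has lost only its ability to move lipids between membranes. Yet such mutants may also hold membranes together poorly, so their failure in cells cannot be blamed on transfer alone.

Similarly, a domain swap meant to prevent cutting of the fly receptor Robo3 removes its grip on a partner that raises its surface levels. Weak signalling could be wrongly attributed to lost cutting. Both alterations damage something they were supposed to leave alone.

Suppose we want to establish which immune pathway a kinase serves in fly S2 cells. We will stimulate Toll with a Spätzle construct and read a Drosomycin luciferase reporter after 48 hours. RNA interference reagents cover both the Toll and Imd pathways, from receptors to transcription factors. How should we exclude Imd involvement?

Here too we must disable one function and preserve another, which fails if they share a part. The tempting target is Relish, Imd's transcription factor. Like the altered proteins, its knockdown can cause a second loss, the Toll reporter response, making Imd look responsible.

Spätzle-induced Drosomycin activity can require Relish as well as Toll's factor Dorsal, possibly through cooperation, while upstream Imd components are dispensable. Laboratories disagree, so test both factors in your cells, but assign pathways upstream. Silencing the Toll adaptor MyD88 should block induction, whereas silencing Imd or Kenny should spare it. Confirm that those last two reagents suppress an Attacin A reporter after four hours with heat-killed E. coli.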